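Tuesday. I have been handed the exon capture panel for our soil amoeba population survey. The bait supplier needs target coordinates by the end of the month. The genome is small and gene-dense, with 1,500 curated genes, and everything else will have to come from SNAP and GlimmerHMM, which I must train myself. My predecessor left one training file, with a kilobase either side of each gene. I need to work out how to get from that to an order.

Any exon I fail to predict gets no bait, so exon sensitivity is my priority. My instinct is to curate more genes, but that inherited kilobase could cancel the gain. SNAP can give up around ten exon points with long flanks, whereas GlimmerHMM tends to hold steady or improve slightly. Reusing the file would leave me blind to that.

I will lock away one chromosome's curated genes for the final test and take a separate tuning set from the rest. Then I will export the remaining genes at 250, 500 and 1,000 bases per side, shifting coordinates and checking that none disappear. That makes six training runs, each followed by prediction across the tuning chromosomes.

I will score only from curated start to stop, since outside calls might be real, and require both exon boundaries to match. Each program gets its own winner on correct exons over reference exons, with an eye on false calls that waste baits.

The evidence for short flanks is narrow, and my amoeba may differ. I will resample the training genes to check the ranking, score the test chromosome once, and then choose targets.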